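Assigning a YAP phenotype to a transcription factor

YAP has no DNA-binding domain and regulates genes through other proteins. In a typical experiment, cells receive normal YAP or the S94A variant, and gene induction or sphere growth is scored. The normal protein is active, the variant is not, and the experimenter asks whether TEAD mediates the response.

The customary inference is that TEAD must be required, but S94A disturbs SRF association too. It can even eliminate responses that rise after TEAD depletion, although evidence for this is confined to certain mammary cells. Make combined knockdown of the expressed TEADs the deciding experiment. Measure wild-type YAP minus vector under knockdown, and divide by the same difference under control shRNA. Provided that cells remain healthy and CYR61 and ANKRD1 fall, a result near zero favors a requirement. A result near or above one weighs against it.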